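Five genes in agreement look like five pieces of evidence. But in stool from people with short bowel syndrome, five genes for bacterial bile acid conversion turn up even when its products barely do. Other bacteria probably supply lookalike genes. Agreement among markers means little when each can come from something besides the target.

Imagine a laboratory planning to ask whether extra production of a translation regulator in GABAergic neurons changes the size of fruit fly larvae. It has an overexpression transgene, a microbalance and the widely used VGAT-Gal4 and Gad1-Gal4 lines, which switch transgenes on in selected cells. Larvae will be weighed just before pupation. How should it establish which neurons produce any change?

The tempting answer is another vote among markers, although each may reach beyond its advertised target. The two lines correspond to the five genes, and unintended neurons to the other bacteria. Accepting their agreement could overstate the influence of neurons that use the transmitter GABA.

In larvae, these lines label different populations, and only some cells in each contain GABA. VGAT-Gal4 also reaches the brain's growth-regulating insulin-producing cells, which Gad1-Gal4 misses. Those cells need their own test even if insulin signalling seems undisturbed.

The laboratory should stain both patterns for GABA and the insulin-like peptide Ilp2, then drive the transgene in the insulin-producing cells with Ilp2-Gal4. It should also exclude them from VGAT-Gal4 using Ilp2-LexA and LexAop-Gal80, a local off switch, and verify that a reporter goes dark there. If they account for the whole change, weight should return to that of matched controls.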